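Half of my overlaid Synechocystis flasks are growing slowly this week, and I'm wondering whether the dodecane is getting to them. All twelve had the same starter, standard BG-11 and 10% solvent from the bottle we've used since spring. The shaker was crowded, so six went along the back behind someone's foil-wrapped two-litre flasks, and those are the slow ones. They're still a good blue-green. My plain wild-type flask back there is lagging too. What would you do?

I'd move them into the light, because those two-litre flasks are almost certainly shading them. The front six are fine with the same dodecane, while your plain wild type lags at the back, so the slowdown follows position. Their blue-green colour also fits healthy cells that are short of light.

Ask whether the wrapped flasks can go on another shaker, or somewhere they won't block the lamps. If you can borrow a PAR meter, take readings at liquid height before and after rearranging. Around 30 to 50 µmol photons/m²/s suits routine Synechocystis growth, and evenness matters more than the exact figure. A phone lux app is good enough for comparing positions.

Then follow OD730 daily. The slow six should return to a normal growth rate within two or three days, though they may stay behind in density. If they still lag under even light, compare temperatures using a flask of water at the front and another at the back.

If this run is for comparing titers, analyse the two groups separately, since light history can affect production, and repeat any comparison where one strain or treatment sat entirely at the back. Next time, spread replicates across the platform and rotate them whenever you sample. You can keep using that bottle of dodecane.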